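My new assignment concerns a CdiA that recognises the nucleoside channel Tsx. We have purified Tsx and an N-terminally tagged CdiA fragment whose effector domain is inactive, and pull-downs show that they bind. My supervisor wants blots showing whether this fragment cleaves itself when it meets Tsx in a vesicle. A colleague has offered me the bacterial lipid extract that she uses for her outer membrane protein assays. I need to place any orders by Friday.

I should order DMPC. Her extract may suit a barrel protein, but my question is whether CdiA can get into the bilayer after docking. The BamA-binding version shows how these requirements diverge. Polar extract lets BamA fold barrels yet supports no detectable CdiA cleavage, which needs saturated C10 to C14 PC and is best in DMPC. A blank blot in extract would tell me very little.

Would DMPC let everything react without a receptor? For the BamA-binding fragment, only about a tenth does, compared with around 70% or more with receptor. I can measure a background like that and live with it.

I will make Tsx and empty vesicles together, borrowing about 600 lipids per receptor, 2.5 µM receptor and 1 µM CdiA freshly diluted from urea as starting conditions. I will follow cleaved/(cleaved + uncleaved) for four hours at a constant 25 °C.

None of this is established for Tsx, so I will next compare headgroups and chain lengths, always with and without receptor. If cleavage stays low, carbonate-washed pellets should help show whether insertion failed.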